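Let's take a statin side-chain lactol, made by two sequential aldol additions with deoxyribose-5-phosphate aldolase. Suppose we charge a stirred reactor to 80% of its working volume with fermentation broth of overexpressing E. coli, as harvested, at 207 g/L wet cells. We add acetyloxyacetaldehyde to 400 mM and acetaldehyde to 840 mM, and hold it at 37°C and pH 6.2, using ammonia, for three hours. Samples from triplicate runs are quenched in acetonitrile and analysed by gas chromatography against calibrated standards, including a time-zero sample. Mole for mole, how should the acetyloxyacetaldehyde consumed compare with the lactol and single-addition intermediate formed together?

Picture an acetyloxyacetaldehyde molecule entering your reactor. It is both an aldehyde and a small, fairly reactive acetate ester, and it meets roughly 165 g/L of wet cells at 37°C. Within minutes, the concentrated aldehydes will disrupt the cells' metabolism and membranes. Host reductases may take a little, but they should soon run short of reduced cofactor.

Esterases need no cofactor, however, and can keep working in damaged cells. While waiting for the aldolase, our molecule can be hydrolysed to acetate and glycolaldehyde, which leads to neither measured product. Holding pH 6.2 limits chemical hydrolysis but does not prevent the enzymatic reaction. Diverting 10% within an hour takes about 0.7 mM/min, or only 4 µmol/min per gram of wet cells. That is plausible for such an accessible ester, and its window lengthens as the aldehydes inactivate the aldolase. Binding to cell amines adds a further loss.

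I would expect acetyloxyacetaldehyde consumption to exceed lactol plus intermediate noticeably. Lactol should still be the main product, but the gap, perhaps a tenth to a few tenths as a rough estimate, needs measuring. Calculate yield from the lactol itself, and incubate the substrate in empty-vector broth and in buffer, following its loss and acetate formation.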